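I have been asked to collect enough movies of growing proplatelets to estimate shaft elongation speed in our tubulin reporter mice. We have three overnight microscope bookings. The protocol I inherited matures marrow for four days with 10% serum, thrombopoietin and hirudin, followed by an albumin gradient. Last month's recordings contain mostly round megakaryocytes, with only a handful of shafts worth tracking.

Ordinarily I would replate in growth medium, but that would leave me short of shafts again. Serum encourages cycling, and these cells extend proplatelets almost only in G1. My speed estimate depends on getting more of them started.

I'll leave the four days in serum alone, since the cells must become polyploid. Straight off the gradient, I'll rinse them gently and resuspend them in warm DMEM, with no serum in either step. That seems to park them in G1, so more should extend within 24 hours. I can drop the hirudin then, although marrow cultures usually depend on it.

Not every lab sees this benefit, so before using my bookings I'll try both media on three separate preparations, with thrombopoietin matched. I'll score the percentage of all megakaryocytes bearing beaded, tubulin-rich extensions, plus survival and actual counts. A percentage inflated by lost round cells gives me no extra movies.

Starved cells also make more tips, and smaller ones. Since speed might change too, I'll film a chamber with serum and report it separately.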